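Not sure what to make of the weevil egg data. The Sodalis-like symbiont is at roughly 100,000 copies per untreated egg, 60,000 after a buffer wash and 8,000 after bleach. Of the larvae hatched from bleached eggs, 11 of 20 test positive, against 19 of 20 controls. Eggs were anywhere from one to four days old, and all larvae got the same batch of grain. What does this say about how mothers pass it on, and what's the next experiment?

Your data suggest mothers pass it on with the egg, but don't yet separate surface smearing from an internal route. Washing removes 40% of the signal and bleach 92%, and larval infection falls from 95% to 55% (Fisher's exact p is about 0.008). The loss with buffer suggests some is on the shell. Bleach might also damage symbionts or their DNA inside the egg, so don't read 92% as the share outside.

The eleven positive larvae don't prove transmission inside the egg. Bacteria could have survived on the shell or come from the grain, and the remaining 8,000 copies could be dead cells. Egg age could also affect both load and bleach penetration. Check individual egg values if you have them, since that average might hide a mix of cleared and uncleared eggs.

Next, I'd do a removal and add-back experiment on eggs under 24 hours old. Split each mother's eggs among untreated, buffer-washed, bleached, and bleached then painted with fresh egg wash, aiming for 30 to 40 per group. Rear them singly on sterilised grain and record hatching. Run qPCR on some larvae before feeding and the rest two weeks later, and test your original grain too.

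If bleaching nearly eliminates infection and add-back restores it, surface bacteria are enough to transmit it. If unfed hatchlings from bleached eggs stay positive, an internal route is more likely. Either way, use FISH on sectioned ovaries and fresh, unbleached eggs, with an antisense control probe, to look for symbionts inside. Fix that material now, as transmission through the ovary is well established in Sitophilus grain weevils.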